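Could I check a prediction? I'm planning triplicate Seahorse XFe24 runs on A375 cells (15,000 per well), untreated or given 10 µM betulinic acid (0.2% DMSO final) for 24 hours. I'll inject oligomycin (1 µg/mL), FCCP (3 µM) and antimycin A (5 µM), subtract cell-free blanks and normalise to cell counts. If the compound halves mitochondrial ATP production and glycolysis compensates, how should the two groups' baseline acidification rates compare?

The obvious expectation is that the treated cells will acidify the medium faster at baseline. If they replace lost mitochondrial ATP by converting more glucose to lactate, they export roughly one proton for each ATP replaced. Respiration also acidifies the medium through CO2, and that contribution will fall, but it yields only roughly 0.2 protons per ATP, so the extra lactate should comfortably outweigh it.

The size of the rise depends on where the cells start. If they normally get half their ATP from each route, halving the mitochondrial share means that glycolysis must rise by 50%. If they get only a third from mitochondria, it needs to rise by 25%. Total acidification would increase somewhat less than those figures because of the CO2 component.

What could undo that reading? Your controls are untreated, so the groups differ by a day in DMSO as well as by betulinic acid. For that to mislead you, the solvent would have to shift energy metabolism by an amount comparable to halving mitochondrial ATP output. That becomes a reasonable worry at around 1% and above, but 0.2% is a routine concentration for a robust line like A375, and any effect over 24 hours should be small beside the change you're supposing. Matching the DMSO in the control wells is easy and good practice, but I wouldn't expect it to alter the comparison.

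So the prediction holds. Baseline acidification per cell should be higher with betulinic acid, by some tens of percent as a rough estimate. Alongside it, you should see oligomycin-sensitive oxygen consumption fall by about half, and probably a smaller jump in acidification after oligomycin, since the treated cells will already be using part of their glycolytic reserve.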